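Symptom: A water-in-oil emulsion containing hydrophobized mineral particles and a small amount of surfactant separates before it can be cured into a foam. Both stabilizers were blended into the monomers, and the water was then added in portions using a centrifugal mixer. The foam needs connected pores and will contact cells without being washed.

Most people first try making the emulsion with particles alone and stirring in the surfactant at the end. This preserves stability, but at low doses the pores can stay closed, probably because little surfactant penetrates the particle shells. Premixing has the opposite fault: it probably alters particle wettability, so a stable emulsion may never form. Add the surfactant just before the last water portion instead.

1. Disperse the particles and initiator in the monomers without surfactant.
2. Dilute the surfactant with an equal mass of monomer reserved from the recipe.
3. Divide the aqueous phase into thirds. Incorporate the first two separately, shaking in 25-second bursts by hand or on a slow reciprocating mixer. Centrifugal mixing disperses particles well but may not emulsify this mixture.
4. Add the diluted surfactant, then the remaining water. Shake until uniform and cure.

Look for windows between pores by electron microscopy, since stable emulsions can still cure closed. Results differ between laboratories, so compare early, intermediate and final addition at one dose in your own system.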